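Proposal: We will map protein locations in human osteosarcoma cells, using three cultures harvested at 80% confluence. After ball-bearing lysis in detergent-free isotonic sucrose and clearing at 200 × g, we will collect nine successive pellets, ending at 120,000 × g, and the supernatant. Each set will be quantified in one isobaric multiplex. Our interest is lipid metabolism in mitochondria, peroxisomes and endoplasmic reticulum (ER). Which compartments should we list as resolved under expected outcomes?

Review: Your fractions will all be mixtures, but your readout is a pattern across them. Two populations can share every tube and remain distinguishable, provided that their proportions differ reproducibly. Successive spins create such differences readily, since doubling a particle's diameter quadruples its settling rate, other things being equal.

Mitochondria span roughly 0.4–2.5 µm and peroxisomes 0.4–0.8 µm. If you pooled them as one class because they contaminate each other's pellets, you would understate your resolution and discard a distinction central to the project.

List them as expected to separate, with size as the probable reason. In one osteosarcoma line, this scheme distinguishes them better than an 8–18% equilibrium iodixanol gradient. That ranking isn't universal: findings vary between laboratories, and mouse liver peroxisomes band well below mitochondria when pelleting precedes a denser gradient. Be more guarded about peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion, which are your method's weakest pairs in that line.

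Please add a pilot to confirm this. Normalise each profile to sum to one, and for each pair divide the mean Euclidean distance between marker sets by the mean distance within each set in turn. Merge classes before classification only where those ratios lie near one.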